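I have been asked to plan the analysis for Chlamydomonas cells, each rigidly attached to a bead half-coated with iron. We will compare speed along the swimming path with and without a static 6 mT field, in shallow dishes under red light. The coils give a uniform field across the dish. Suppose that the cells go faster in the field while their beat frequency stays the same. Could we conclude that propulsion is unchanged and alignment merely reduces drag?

Everyone will ask about magnetic pulling, but that needs a gradient, and this field is uniform.

What bothers me is treating an unchanged rhythm as proof of an unchanged motor, when we have altered its freedom to move. A flexible, driven filament takes its shape partly from the forces at its base. Restrain that base and it may sweep a different stroke at exactly the same rate. Our field would resist rotation of the bead, and so of the cell body that anchors both flagella. By assigning the whole gain to drag, I could overstate the benefit of alignment and miss a response by the cell.

Bull sperm in magnetic caps give me reason to check. They go about 1.6–1.7 times faster in static fields of 5–10 mT with no change in frequency, whereas a fixed-beat calculation allows only about 5% for suppressing yaw. An altered waveform probably supplies the rest, though that is inferred. An alga swimming breaststroke might respond quite differently.

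So I could conclude only that each beat carries the cell farther. I'll follow single cells through off, on and off periods, filming fast enough to trace their flagella, and extract yaw, distance per beat and stroke shape. Then I'll calculate how much gain the field-free stroke would give on an aligned body. I'll accept a passive explanation only if that accounts for the increase and the traced strokes match.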